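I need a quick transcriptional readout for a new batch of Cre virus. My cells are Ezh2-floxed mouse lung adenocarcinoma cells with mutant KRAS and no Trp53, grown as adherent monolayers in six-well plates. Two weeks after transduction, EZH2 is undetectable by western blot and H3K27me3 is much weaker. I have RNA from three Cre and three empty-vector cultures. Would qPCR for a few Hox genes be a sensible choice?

Go ahead with the Hox panel as your positive control. It becomes misleading when these cells are grown as tumoroids or tumors, where Hox genes stay off after deletion, probably because their promoters hold on to H3K27me3. Your cells are monolayers, the format in which Hox derepression is expected, and your question concerns only those cultures.

Choose three or four Hox genes from different clusters, since individual genes will vary, and two reference genes that are stable across genotypes. Run all six samples with no-template and no-reverse-transcriptase controls, and check primer efficiency and melt curves.

For each sample, subtract the mean reference Ct from the Hox Ct to obtain ΔCt. Subtract the mean control ΔCt to obtain ΔΔCt, and report 2^(−ΔΔCt) if efficiencies are close to 100%. Do the statistics on ΔCt values, with cultures as replicates. If a transcript appears only after Cre, report it as induced from an undetectable baseline, without a ratio. Together with your blots, a consistent increase supports the ordinary conclusion that deletion relieved Polycomb repression.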